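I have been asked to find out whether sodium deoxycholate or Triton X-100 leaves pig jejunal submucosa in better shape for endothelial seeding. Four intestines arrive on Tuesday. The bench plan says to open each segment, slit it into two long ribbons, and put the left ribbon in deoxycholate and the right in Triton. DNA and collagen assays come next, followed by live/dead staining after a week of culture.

Those ribbons could be different materials. Smooth and wrinkled regions run alongside each other, and week-old endothelium can survive better on smooth tissue by tens of percentage points, enough to make the worse detergent win. Matching DNA and collagen would not warn me.

I will photograph the regions, separate them at their boundary, and randomize pieces of each to both detergents. Then I will calculate deoxycholate minus Triton within each region for every pig, pooling regions only if those differences agree. Evidence for this effect is limited, so I will also compare regions under the same detergent.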